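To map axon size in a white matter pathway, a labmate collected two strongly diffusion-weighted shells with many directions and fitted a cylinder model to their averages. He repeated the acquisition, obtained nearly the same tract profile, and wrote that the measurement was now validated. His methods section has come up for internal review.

He has demonstrated precision only. The model also predicts equal radii from the spherical mean (SM) and spherical variance (SV, the second-order harmonic magnitude). He should fit both √b·SM and b^(3/2)·SV/(2bD∥ − 3) to A·exp(−κr⁴), keeping his cylinder constants κ and allowing separate amplitudes A. Next he should test paired differences in well-aligned, low-noise segments, trying parallel diffusivities D∥ of 2.0–2.6 µm²/ms. A lasting gap means neither radius should be attributed solely to axons. Switching to SV is no cure, since it removes somas while glial branches can bias both upward, SM usually further.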